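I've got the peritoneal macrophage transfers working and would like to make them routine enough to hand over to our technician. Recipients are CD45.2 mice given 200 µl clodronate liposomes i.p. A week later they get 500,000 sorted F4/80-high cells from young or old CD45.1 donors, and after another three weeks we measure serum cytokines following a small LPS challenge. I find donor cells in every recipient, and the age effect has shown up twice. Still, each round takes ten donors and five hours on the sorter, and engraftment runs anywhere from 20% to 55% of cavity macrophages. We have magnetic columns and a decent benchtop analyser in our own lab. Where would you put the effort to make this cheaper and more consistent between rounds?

I'd replace the sort with magnetic negative selection. Use a peritoneal macrophage kit, keep cells cold in polypropylene, and check each preparation on your analyser, aiming for about 90% purity and viability. Old donors carry more lymphocytes and may need extra reagent or a second column. Dose by live F4/80-high count, record TIM4, and compare against sorted cells once. If purity differs by age, pre-enrich and finish with a short sort.

Better recovery should save donors, and you could try 250,000 cells in that comparison. For the handover, fix the liposome lot, resuspension, injection volume and time from harvest to transfer. Run both ages in every round and recipient cage, using independent donor pools, one aliquoted LPS lot and a fixed bleed time. Measure donor numbers with counting beads, because your percentages also reflect host repopulation.

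Spend some of the savings checking the recipients. At 200 µl, i.p. clodronate also depletes liver and splenic macrophages, major sources of serum cytokines after LPS, and these may still be altered four weeks later. Both groups share this, so your age comparison stands, but the cytokines needn't come from donor cells. Include clodronate without transfer and PBS liposome controls once, and pilot 12.5 µl of 5 mg/ml stock made up to 250 µl with PBS, checking depletion and engraftment before switching. This can empty the cavity cheaply with little inflammation, but still expect it to remove most Kupffer cells. Check their TIM4-positive fraction, since monocyte-derived replacements restore the counts but initially lack TIM4. Intracellular TNF staining of lavage cells after ex vivo LPS would show whether the donor cells themselves differ.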